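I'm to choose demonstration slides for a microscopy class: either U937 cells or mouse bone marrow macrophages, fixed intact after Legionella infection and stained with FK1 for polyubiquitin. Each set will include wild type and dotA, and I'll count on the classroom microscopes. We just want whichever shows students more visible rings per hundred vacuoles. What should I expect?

Modest teaching optics won't spring any surprises, since I'm choosing on those very instruments. I am, though, counting outlines against backgrounds that may differ, and bright surroundings can conceal a real outline. FK1 also stains cytosol, so U937 cells could score low despite normal recruitment. Labs disagree on whether that happens.

But I'm making no claim about recruitment. A concealed ring is as useless to a student as an absent one, so the ordinary count measures exactly what we want, and isolating vacuoles couldn't change my choice.

I expect roughly 55–80% of wild-type vacuoles to show rings, with U937 the less certain. I'll stain the intact cells as planned, see whether wild type stands apart from dotA in our hands, and take the set with more rings.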